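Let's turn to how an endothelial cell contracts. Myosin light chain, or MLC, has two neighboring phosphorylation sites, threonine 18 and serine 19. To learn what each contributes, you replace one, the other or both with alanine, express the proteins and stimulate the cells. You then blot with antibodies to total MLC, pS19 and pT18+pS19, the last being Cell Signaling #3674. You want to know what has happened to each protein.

Test the antibody against every mutant, in every assay you use, and go in expecting two positive constructs on the #3674 blot: wild type and S19A. T18A and the double mutant should be empty. With the pS19 antibody, your positives are wild type and T18A.

Why isn't wild type alone? Because taking away the serine leaves the threonine open to enzymes such as Rho-kinase, and on a membrane this antibody accepts S19A with that single phosphate. In native lysates it seems perfectly selective for two phosphates, probably because a lone phosphate there usually sits on serine 19. And a conventional gel piles all the forms into one band, so nothing tells you that you've miscounted.

So work in this order. Begin with the four constructs, resting and stimulated, and all three antibodies. With thrombin, harvest at around three minutes. Include a vector control to tell the cell's own MLC from yours, but don't treat the endogenous band as constant, because overexpression can push it down.

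Next, separate by phosphate number. Cast 10% gels with 30 micromolar Phos-tag and 60 micromolar manganese chloride. After running the same lysates, wash the gels in transfer buffer for 30 minutes with 2 millimolar EDTA and 15 minutes without, then transfer. Reading upward, you have zero, one and two phosphates.

Give each antibody its own blot. Look for the S19A signal on the middle rung, judged against wild type bearing the same tag, and for no phospho-signal from the double mutant. To quantify, express each total-MLC band as a share of all three.

Treat microscopy as a fresh question, because there the same antibody scarcely stains S19A cells. When you need loss of function, remove both sites, since either one can sustain actin bundling and barrier disruption.

Finally, our knowledge here covers one antibody in pig aortic endothelium. Recheck other reagents and stimuli, because a kinase that neglects threonine 18 may leave little or no S19A band.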